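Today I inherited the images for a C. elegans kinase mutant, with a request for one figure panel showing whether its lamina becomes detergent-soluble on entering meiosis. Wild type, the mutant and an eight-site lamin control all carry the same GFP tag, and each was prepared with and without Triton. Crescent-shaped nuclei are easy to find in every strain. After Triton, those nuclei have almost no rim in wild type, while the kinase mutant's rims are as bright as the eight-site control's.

Is there any reason to distrust the extraction here? It can mislead when a mutant washes out like wild type, because leftover phosphorylation may be enough for solubility while falling short of normal redistribution. In that event I would need the rim-to-interior ratio from unextracted gonads before calling the mutant normal. This mutant keeps its rims, however. The detergent has already exposed the defect, and I can make the panel in the standard way.

I'll measure mean rim intensity in mitotic and transition-zone nuclei and subtract background. For each extracted gonad, retention will be 100 × mean transition-zone rim/mean mitotic rim. I'll plot one point per gonad and compare the mutant directly with wild type, showing the eight-site strain as the resistant reference. The untreated samples will establish how much rim signal was there to begin with. I'll also confirm that wild-type rims resist extraction again by mid-pachytene, as they should in a good preparation.

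If the measurements match the images, I'll write that the kinase is needed for normal lamin extractability at meiotic entry. Whether it phosphorylates lamin directly is a separate question.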